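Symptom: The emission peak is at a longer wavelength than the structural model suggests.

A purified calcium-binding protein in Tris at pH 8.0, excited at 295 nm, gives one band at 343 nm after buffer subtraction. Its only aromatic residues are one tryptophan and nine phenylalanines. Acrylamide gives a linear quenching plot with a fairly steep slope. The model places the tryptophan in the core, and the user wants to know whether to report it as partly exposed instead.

Report it as partly exposed. A band at this position can mislead when a protein contains tyrosines that ionize near the working pH, because tyrosinate absorbs at 295 nm and emits at 340-345 nm. This protein has no tyrosine, so that signal cannot arise, and you need no tryptophan-free variant to exclude it.

Fit the quenching as usual to F₀/F = 1 + Ksv[Q], where [Q] is the acrylamide concentration. Divide Ksv by the unquenched lifetime, and compare the resulting rate constant with that of N-acetyltryptophanamide in the same buffer to judge accessibility.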